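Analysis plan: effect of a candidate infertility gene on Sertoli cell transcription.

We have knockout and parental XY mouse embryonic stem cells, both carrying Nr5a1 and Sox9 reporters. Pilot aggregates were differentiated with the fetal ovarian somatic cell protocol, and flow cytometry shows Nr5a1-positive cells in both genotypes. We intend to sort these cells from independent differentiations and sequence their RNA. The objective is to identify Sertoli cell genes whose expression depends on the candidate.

Generate the sequencing samples with 20 μM IWR1 added on day 4, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Without this WNT inhibitor, even XY cells become Foxl2-high and Amh-low, so the planned contrast would describe the gene's role in ovarian-like cells. BMP4 stays despite its pro-ovarian role in embryos, because functional Sertoli-like cells form in its presence.

Both genotypes will receive the unchanged early steps, including CHIR99021, in medium with 10% KnockOut Serum Replacement. Around day 8, we will collect Nr5a1-high, Sox9-high, PDGFRα-negative cells.

Identity will be checked before genotypes are compared. In parental Nr5a1-positive cells, IWR1 should raise Amh, Dhh and Hsd17b3 and lower Foxl2, Fst and Rspo1 relative to untreated cultures. We will also stain for AMH and PAX8, since Sox9 marks Pax8-positive supporting-like cells too.

Differential expression will be estimated with each differentiation as one replicate. Sorted yield will be reported separately, because the knockout could affect cell formation itself. Functional evidence for this method rests on one line, so claims about fertility will require tissue experiments.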